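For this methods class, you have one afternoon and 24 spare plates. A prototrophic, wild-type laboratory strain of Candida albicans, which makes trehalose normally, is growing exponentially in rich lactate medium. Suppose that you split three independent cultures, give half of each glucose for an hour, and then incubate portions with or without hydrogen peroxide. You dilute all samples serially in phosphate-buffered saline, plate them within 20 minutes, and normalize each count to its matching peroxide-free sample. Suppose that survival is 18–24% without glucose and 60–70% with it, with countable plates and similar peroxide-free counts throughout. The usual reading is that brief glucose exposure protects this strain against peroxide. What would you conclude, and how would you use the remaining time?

Survival roughly triples across three independent cultures, and the ranges are far apart, so counting noise is an unconvincing explanation. What I need to settle is whether glucose could improve the count without improving survival.

Glucose is food, so the treated cells might multiply more and present the peroxide with a larger population to consume it. But the peroxide-free counts are similar, which leaves little room for a density effect, and normalizing each arm to its own control handles small differences in growth.

Glucose might also change morphology or stickiness, and a clump makes a colony if any member survives. To turn 20% survival into 65% that way, I would need clumps of four or five cells. That would cut the peroxide-free count severalfold, and an hour of extra growth could hardly hide it. I can drop that too.

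Could the sugar simply destroy the peroxide? From general chemistry, glucose reacts with it very slowly under ordinary culture conditions, and both arms share the same rich medium. Glucose-fed cells might clear peroxide faster through their own metabolism, but that would be a mechanism of protection, consistent with the reading.

Then there is the saline, which starves the cells and carries over a little peroxide. Serial dilution rapidly lowers that carryover, the wait is under 20 minutes, and the controls show no sign that either arm tolerates the buffer worse. A prototroph with normal trehalose synthesis also gives me no particular reason to expect sugar to rescue a nutritional defect or cause unusual fragility during dilution. Injured cells could be more sensitive than the controls, but nothing here suggests that such mild handling would create a threefold gap.

I am confident, then, that an hour of glucose protects this strain against this peroxide challenge, measured as colony-forming survival. The experiment does not identify the mechanism, and the claim does not need one. I would spend the afternoon plotting the three paired results and writing them up, and leave the 24 plates for another class.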